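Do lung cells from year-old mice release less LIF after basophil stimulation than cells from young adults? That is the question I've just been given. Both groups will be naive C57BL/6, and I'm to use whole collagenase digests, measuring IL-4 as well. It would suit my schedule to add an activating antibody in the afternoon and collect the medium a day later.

That schedule won't do for LIF, and I need to be specific about the antibody. MAR-1 at 1 µg/mL raises LIF, IL-4 and oncostatin M in this kind of digest within 3 hours. A day later, background is higher and only the latter two remain elevated. Ba13 at the same dose doesn't raise any of them. With the wrong antibody or a late harvest, both ages could sit at control LIF levels, and I might conclude that age makes no difference.

Findings are mixed from lab to lab, so I'll use my practice digest from a young mouse to check MAR-1 and Ba13 at 1 µg/mL, plus a higher Ba13 dose, against matched isotypes. I'll read both IL-4 and LIF at 3 hours.

For the comparison itself, I'll count basophils by flow and plate a million cells per well, with separate unstimulated and isotype wells for each age. Any difference will describe the mixed cells, since I'm not isolating the source. I'll start early, add 1 µg/mL MAR-1 at noon and collect at three.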